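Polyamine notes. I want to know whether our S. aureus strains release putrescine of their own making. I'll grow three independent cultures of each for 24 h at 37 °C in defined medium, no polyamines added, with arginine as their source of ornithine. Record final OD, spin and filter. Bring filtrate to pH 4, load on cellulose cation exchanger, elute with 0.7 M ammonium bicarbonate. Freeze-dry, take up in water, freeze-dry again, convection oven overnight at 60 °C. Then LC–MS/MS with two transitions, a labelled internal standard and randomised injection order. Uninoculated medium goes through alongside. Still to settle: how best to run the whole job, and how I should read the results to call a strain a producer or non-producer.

Cultures may release ornithine that the medium blank lacks, so could the oven turn it into putrescine? Uncatalysed amino acid decarboxylation needs far more heat than 60 °C overnight. Sugars can promote it, but mostly pass through the exchanger, and cells are removed beforehand. This is not a credible source of appreciable putrescine, so keep the drying steps.

Preculture in defined medium and wash the inocula. Add labelled putrescine to the filtrate before the column so that it corrects for losses throughout. Process spiked medium to establish recovery and the quantification limit. Run calibrators and solvent blanks, and require co-elution with the internal standard and the correct transition ratio. Subtract the processed medium value, then report both concentration and concentration per OD.

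Call a strain a producer if all three cultures give quantifiable putrescine clearly above the medium blank and its scatter. Repeat mixed results or poorly grown cultures. A strain that grows well and stays at blank level, with good internal standard recovery, is a non-producer of extracellular putrescine under these conditions.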